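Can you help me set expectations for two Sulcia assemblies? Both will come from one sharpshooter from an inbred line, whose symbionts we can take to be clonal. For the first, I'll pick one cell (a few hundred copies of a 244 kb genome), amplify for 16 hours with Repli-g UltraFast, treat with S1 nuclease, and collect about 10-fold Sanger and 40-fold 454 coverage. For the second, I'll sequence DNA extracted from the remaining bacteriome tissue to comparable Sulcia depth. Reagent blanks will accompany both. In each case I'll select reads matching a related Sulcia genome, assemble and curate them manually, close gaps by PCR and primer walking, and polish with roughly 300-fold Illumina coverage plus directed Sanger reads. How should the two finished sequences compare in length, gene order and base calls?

Repli-g uses proofreading phi29 polymerase to copy DNA by strand displacement. It amplifies unevenly and makes occasional base errors and chimeras, mostly local inversions. To enter your finished sequence, though, an artefact would have to dominate the reads at its position. Your cell supplies a few hundred starting genomes, so even a first-round error should account for roughly a percent or less of local coverage. Chimeric junctions arise at scattered positions and will likewise be outvoted by correct reads, while the many templates also smooth the coverage.

The two finished sequences should therefore match, each giving one circular chromosome of about 244 kb, with the same length and gene order and identical or virtually identical base calls. Clonal symbionts leave essentially no biological differences to find, and your Illumina and Sanger polishing should correct the 454 homopolymer errors in both.

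Expect the single-cell draft to have more variable depth, some chimeric reads to discard and perhaps more gaps to close. That means extra finishing work to reach the same genome.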